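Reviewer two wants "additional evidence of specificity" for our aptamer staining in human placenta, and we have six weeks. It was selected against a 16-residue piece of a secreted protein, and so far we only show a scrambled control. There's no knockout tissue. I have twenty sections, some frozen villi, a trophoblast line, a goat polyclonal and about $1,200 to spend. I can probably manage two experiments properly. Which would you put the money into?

I would fund an siRNA knockdown in the trophoblast line and an aptamer pull-down from the villi with mass spectrometry. The first shows that staining depends on your protein, and the second identifies what the aptamer binds in placenta.

Spend the first week confirming that the line expresses the protein and stains with the aptamer. Then allow roughly $550 for two independent siRNAs, a non-targeting control and transfection reagent. Start at 10 to 20 nM, stain at 72 hours, and confirm knockdown by qPCR or a western with the goat antibody, aiming for at least 70%. Quantify three independent transfections at fixed exposure, with fixation as close to that of your sections as possible. Because the protein is secreted, four hours of brefeldin A in all groups can raise a weak intracellular signal.

For the pull-down, use about 100 to 200 pmol of folded biotinylated aptamer on streptavidin beads per milligram of lysate, with the scramble in parallel. Rinse the blood from the villi, lyse in binding buffer with mild detergent, and pre-clear with bare streptavidin beads, since placenta is rich in biotinylated proteins. You want your target among the most enriched proteins over the scramble. Get a core facility quote and turnaround now, as the remaining $650 may cover only a few samples. Check the eluates by western before submitting them, which also gives you a fallback result.

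If the line is negative or transfects poorly, replace the knockdown with a comparison of aptamer and goat antibody staining on adjacent sections, including competition with a 100-fold molar excess of target or unrelated peptide. Four conditions in triplicate use twelve sections and leave eight spare. This is also my substitute if the pull-down fails, though competition alone cannot exclude cross-reactivity.

Either way, spend two or three sections on an antibody comparison image, which costs almost nothing, and explain in your response that knockout human placenta is unavailable.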